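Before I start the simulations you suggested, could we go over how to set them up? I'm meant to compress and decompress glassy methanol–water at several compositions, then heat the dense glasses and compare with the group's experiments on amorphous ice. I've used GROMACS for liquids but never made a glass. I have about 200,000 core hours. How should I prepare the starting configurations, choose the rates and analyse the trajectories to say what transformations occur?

I'd use TIP4P/2005 water with OPLS-AA methanol, about 4,000 molecules, at 0, 2, 5, 10 and 20 mol %. Equilibrate for 20 ns at 300 K and take three well-separated configurations per composition. Use 2 fs steps, PME, v-rescale and C-rescale.

Cool at 1 bar to 80 K at 1 K/ns. Compress to 1.5 GPa in 10 MPa steps of 1 ns, scripted as chained runs, then decompress to about −0.5 GPa, since the reverse transition often requires tension. Heat the dense glass recovered at 1 bar at 1 K/ns to 280 K.

That totals about 12 µs, or 120,000 core hours at 10 core hours per nanosecond, so benchmark first and run pure water as your pilot. Spend the remainder on one composition at fivefold slower rates and on compression at the experimental temperature. If your group vitrifies under pressure, copy that route too.

Follow density, enthalpy, oxygen structure factors, tetrahedral order and fifth-neighbour distances. A sharp density step with hysteresis and filling of the region near 3.5 Å suggests the low-density to high-density transformation. However, a solute-rich glass can show a broadened step and then expand on heating just by relaxing. Pressure-anneal the dense glass and reheat its expanded product to see whether they have distinct glass transitions or share one. This test may not carry over to simulated methanol solutions, so also check for two coexisting local structures versus uniform drift. On heating, use mean squared displacement to separate expansion of the glass from liquefaction, CHILL+ to detect ice, and methanol clustering to detect demixing.

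Compare composition trends with experiment, because your much faster rates will inflate transition pressures and temperatures, and crystallization will probably be absent.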